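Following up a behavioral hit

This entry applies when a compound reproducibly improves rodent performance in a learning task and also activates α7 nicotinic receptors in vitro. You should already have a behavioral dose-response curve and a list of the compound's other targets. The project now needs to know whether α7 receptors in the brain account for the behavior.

1. Pick the blocker by brain occupancy, because this matters most. In mice, expect roughly 98% from NS-6740 at 10 mg/kg subcutaneously. The same systemic dose of methyllycaconitine may reach only about 16%, so its failure to block settles nothing.

2. Confirm that the blocker inhibits your compound's α7 currents, and test it on the other targets. Micromolar NS-6740 also inhibits 5-HT3A.

3. Measure occupancy yourself, since published results conflict. Use about four separate animals per dose, matching route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract binding that remains in excess methyllycaconitine. Percent occupancy is 100 × (1 − treated/vehicle specific binding). Try other incubation times, because dissociation lowers the estimate.

4. Combine nearly saturating blockade with a low, dependable compound dose, so the blocker is not outcompeted.

5. Show that the blocker stops a known α7 agonist without itself altering memory or exploration, so either outcome is interpretable.

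6. Consider knockouts, because NS-6740 may spare signaling that needs no channel opening.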